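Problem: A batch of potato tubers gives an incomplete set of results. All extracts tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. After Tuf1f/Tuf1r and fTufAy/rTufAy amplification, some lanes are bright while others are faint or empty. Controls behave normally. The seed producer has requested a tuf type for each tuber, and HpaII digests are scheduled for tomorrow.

Explanation: The standard tuf primers do not amplify every confirmed infection. In beet taproots, losses can approach one half, for reasons that remain unknown. Digesting only the bright products would describe just part of the batch.

Remedy: Change primers before spending time on repeats or fresh extractions.

1. Return to the stored DNA for each faint or empty lane and amplify it with fusAF1/tufBR1.
2. Use that product as the template for a semi-nested reaction with fusAF2/tufBR1. If no cycling programme is available, optimise annealing with a gradient on a positive control.
3. Split each product, from either system, between an HpaII digest at 37°C and a TaiI digest at 65°C. Without TaiI, any tuf-d will be recorded as tuf-b.
4. Read the patterns on 8% polyacrylamide against tuf-a, tuf-b and tuf-d controls generated with the corresponding primers.

Limits: The switch can rescue most beet failures, but potato may behave differently, and its advantage over diluting or cleaning extracts is untested. Try a few tubers first. Report any that fail both systems as infected but untyped for tuf.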